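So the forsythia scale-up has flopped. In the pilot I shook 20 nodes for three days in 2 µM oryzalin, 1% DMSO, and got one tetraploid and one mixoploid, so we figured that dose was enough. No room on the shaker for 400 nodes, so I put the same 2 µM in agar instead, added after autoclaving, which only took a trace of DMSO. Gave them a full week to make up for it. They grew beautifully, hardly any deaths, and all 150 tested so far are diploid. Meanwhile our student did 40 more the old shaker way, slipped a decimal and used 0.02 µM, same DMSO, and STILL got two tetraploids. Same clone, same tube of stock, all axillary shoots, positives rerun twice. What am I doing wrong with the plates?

Probably nothing. I doubt the pilot ever showed that 2 µM works. A hundredfold lower dose gave the same 5% tetraploids, which points to the shaker treatment itself, though three plants is thin evidence.

I'd consider these causes, in order:

- The 1% DMSO or three days submerged caused the doubling, and the plates dropped both while supplying too little oryzalin. The fix is a properly tested dose.
- The student's nodes got more oryzalin than recorded, and liquid simply delivers it better than agar. Check the dilution, since one slipped decimal gives 0.2 µM, and ask whether the flasks were reused.
- Some source cultures already contain tetraploid tissue. Your 150 diploids make that less likely, but test the cultures that supplied the positives.

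To separate these, randomise verified diploid nodes among direct plating, liquid alone, 1% DMSO alone, and 1% DMSO with 2, 10 or 30 µM oryzalin from fresh stock. Use clean flasks and about 60 nodes each, shaking for three days in successive batches that include every group. Tetraploids without oryzalin would implicate the procedure, while a rise with dose gives you your working concentration.

Stop testing the plated shoots, and start multiplying your three tetraploids as insurance. If shaker space still limits the scale-up, five batches of 80 will get you through 400 in under three weeks.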